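Capacity that is needed only under strain can be lost without any outward sign. Today's reading concerned mutant mice whose cellular stress response is patched with a working transgene. They grow normally, but an ordinarily nonlethal drug challenge can kill them, probably because the patch yields too little protein. Their everyday health says little about their margin of safety.

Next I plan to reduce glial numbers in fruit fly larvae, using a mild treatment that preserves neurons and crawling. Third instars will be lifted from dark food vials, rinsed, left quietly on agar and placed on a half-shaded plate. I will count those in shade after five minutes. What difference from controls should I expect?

This too inspects an animal only while little is asked of it, when a reduced supply may suffice. The remaining glia are my transgene, and quiet agar is the mouse's ordinary cage. I may see hardly any difference and underrate the glia.

Planarians give me a closer reason for suspicion. Depleted of glia, they can avoid light almost normally at rest, but lag or fail after about 20 minutes of shaking under a lamp, which controls tolerate. Neither that outcome nor those settings need transfer to flies. I will find a sustained light and vibration treatment that leaves control larvae competent, test both groups before and straight after it, and compare the changes.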